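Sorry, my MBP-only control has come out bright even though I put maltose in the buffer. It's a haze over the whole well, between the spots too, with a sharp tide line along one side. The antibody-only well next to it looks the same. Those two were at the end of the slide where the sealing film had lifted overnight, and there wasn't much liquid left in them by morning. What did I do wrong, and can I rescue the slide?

Those two wells almost certainly dried out under the lifted film. Drying leaves protein stuck across the surface, giving haze and a tide line. The antibody-only well looks the same, so MBP isn't the cause, and maltose wouldn't have prevented it.

The rest of the slide may be fine, and a rewash is worth trying:

1. Save the current scan and check the other wells, especially the neighbours, for tide lines or leakage.
2. Soak the slide in your usual wash buffer with 0.05 to 0.1% Tween 20 for 30 to 60 minutes, rocking gently and changing the buffer a few times. If you can refit the gasket, wash only the bad wells, since soaking can strip real binding.
3. Rinse with buffer, then briefly with water, spin dry and rescan at the same settings.

Dried protein often won't shift, and even if it does, I'd repeat both controls alongside one sample well. Treat hits in the clean wells as provisional until then, particularly any on glucose oligomers.

Next time, press the film onto a dry gasket, use the full recommended volume (usually about 100 µL for a 16-well format), and incubate level in a closed box with wet tissue. Keep overnight incubations at 4 °C, and refill each well straight after emptying it during washes.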